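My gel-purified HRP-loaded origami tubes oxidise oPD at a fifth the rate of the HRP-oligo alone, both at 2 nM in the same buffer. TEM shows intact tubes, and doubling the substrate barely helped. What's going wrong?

Possibly nothing. HRP-loaded tubes can be several times slower with oPD than equimolar free conjugate, and extra substrate is unlikely to close the gap. Your 2 nM counts empty tubes too, and the surrounding DNA may slow the enzyme, perhaps by changing local pH or substrate access. This doesn't hold for every design, and some closed cages speed HRP up, so check yours. TEM confirms the DNA structure but says little about the enzyme.

I'd consider these fixable causes, in order:

- Few tubes are loaded. Leftover handle staples or unconjugated oligo compete with the real conjugate, so remove both first. Then load with a three- to fivefold excess per handle overnight at room temperature, and check that you have several handles, complementary and facing inward.
- Purification damaged the HRP. Gels run warm in magnesium buffer, and UV exposure doesn't help. Run the gel on ice and cut using a separate guide lane, or gel-purify the empty tubes and load afterwards.
- The tube concentration is overestimated. Agarose and stain carryover can inflate A260, so compare band intensity against a known origami standard.
- Something in the preparation suppresses the reaction, either gel carryover or the DNA itself. Buffer exchange fixes the former, while the latter needs a DNA-matched standard. ABTS is worth testing, but can be slow in tubes too.

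The quickest way to separate these is one plate containing free conjugate, conjugate plus gel-purified empty tubes without handles, loaded tubes, and loaded tubes digested with DNase I. Include DNase-treated conjugate as a control, and confirm digestion on a gel. If empty tubes slow the conjugate, you have interference. If digestion restores the rate, the enzyme was active but hindered by the DNA. If neither changes anything, HRP is probably missing or dead, and a fluorescently labelled conjugate or an anti-HRP dot blot will tell you which.

For the next prep, I'd load purified tubes and remove excess conjugate by size exclusion, keeping everything free of azide. Use low-binding plastic and 0.1 mg/mL BSA in the assay, because nanomolar samples are easily lost to surfaces, and compare initial rates with fresh oPD and peroxide. If the ratio holds, dose by activity, trying about 10 nM tubes to match 2 nM conjugate.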